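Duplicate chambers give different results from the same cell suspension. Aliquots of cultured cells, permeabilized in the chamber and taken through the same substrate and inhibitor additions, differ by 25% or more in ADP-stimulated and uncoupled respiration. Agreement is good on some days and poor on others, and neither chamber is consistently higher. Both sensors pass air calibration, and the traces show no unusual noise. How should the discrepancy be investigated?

Start by checking whether the chambers actually receive the same number of cells. Settling and clumping are the likeliest causes of a discrepancy that changes sides and varies by day.

Your existing traces offer the quickest test. Compare routine respiration before permeabilization, find where the chambers first diverge, and work through these possibilities:

- If all states differ by the same proportion and flux control ratios agree, suspect loading. Prepare a single-cell suspension, mix gently immediately before each withdrawal, and load both chambers promptly. Confirm by counting a sample from each stirred chamber before closing it.
- If routine rates agree but diverge after digitonin and ADP, suspect uneven permeabilization. In the lower chamber, a response to 10 µM cytochrome c indicates outer membrane damage, while a response to a little more digitonin indicates underdosing. Dissolve the stock fully and retitrate at your working cell density.
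- If the lower chamber responds to neither, suspect inhibitor carryover and check what it last contained. A gap that narrows with succinate suggests rotenone. Wash the chambers and stoppers with water, three times with 70% ethanol, then with absolute ethanol for at least 15 minutes, and rinse thoroughly. Keep separate syringes for inhibitors.
- If the gap appears at one addition and closes when you repeat it, look for a blocked syringe or air in the barrel. Titrate uncoupler to the maximum in each chamber separately.

For the next run, clean both chambers, prepare one batch of cells at the final concentration, and fill them from it in alternating portions. Repeat over several days, reversing and recording the loading order. A difference that follows the order implicates handling.

If disagreement persists, check for trapped bubbles and intermittent stirring, verify chamber volumes, and measure background flux without cells, since air calibration does not establish any of these. Agreement within about 10% is a reasonable target. Where loading alone was responsible, the flux control ratios from earlier runs remain usable.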